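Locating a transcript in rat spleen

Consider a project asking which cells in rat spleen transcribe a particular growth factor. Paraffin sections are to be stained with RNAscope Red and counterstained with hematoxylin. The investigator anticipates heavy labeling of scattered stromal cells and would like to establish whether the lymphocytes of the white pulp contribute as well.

The natural first move is to scan the slide under ordinary transmitted light and list the cells that look red. This finds strong expressers well, but an apparently empty neighbor may still hold signal. The known example is Tgfb1 in mouse marrow, where megakaryocytes dominate the brightfield view while most cells show signal in fluorescence. Spleen is another crowded tissue, so its apparent negatives deserve the same check.

Move the existing slide to a widefield fluorescence microscope. Record the architecture in brightfield, leave the stage in place, and switch to a TRITC/Cy3 filter, through which the red deposit fluoresces. Set the exposure for the weakest dots, taking a briefer frame as well if stromal cells saturate.

Next, apply those settings to a matched section carrying a negative probe such as dapB. Only signal above this background counts as expression. Spleen is rich in autofluorescent erythrocytes, so distrust a smooth glow or one that persists in the green channel. Confirm RNA preservation with a positive-control probe.

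Describe the transcript as undetected in lymphocytes only after they have failed to exceed background in fluorescence.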